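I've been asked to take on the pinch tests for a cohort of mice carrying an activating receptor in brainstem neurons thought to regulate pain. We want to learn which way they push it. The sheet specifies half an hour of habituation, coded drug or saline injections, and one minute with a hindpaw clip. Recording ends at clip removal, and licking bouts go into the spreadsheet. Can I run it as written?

What would a low number tell me? I'd be sampling one action in a short window, from an animal that has others available. It might do less of that action because it cares less, or because it is busy doing something more vigorous. The spreadsheet would look the same.

The vigorous alternative here is shaking the paw. Driving pain-promoting brainstem neurons can raise shaking and lower licking bouts together. Probably the mouse has fewer chances to lick, although that explanation is untested and the evidence comes from a single circuit. If our neurons behave that way, I would report that they relieve pain when they increase it. I'd also have switched off the camera just before the groups became easy to tell apart, since sensitized mice lick for minutes after release and controls don't.

The sheet needs changing. I'll record a baseline after injection, the clip minute, and five more minutes, checking in pilot controls that five is enough. For both shaking and licking I'll log episode starts and ends, giving seconds and bouts. Before unblinding, I'll name shaking under the clip, licking under the clip and licking after release as the main outcomes. If the first and third rise, I'll call the response heightened even if the second drops.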